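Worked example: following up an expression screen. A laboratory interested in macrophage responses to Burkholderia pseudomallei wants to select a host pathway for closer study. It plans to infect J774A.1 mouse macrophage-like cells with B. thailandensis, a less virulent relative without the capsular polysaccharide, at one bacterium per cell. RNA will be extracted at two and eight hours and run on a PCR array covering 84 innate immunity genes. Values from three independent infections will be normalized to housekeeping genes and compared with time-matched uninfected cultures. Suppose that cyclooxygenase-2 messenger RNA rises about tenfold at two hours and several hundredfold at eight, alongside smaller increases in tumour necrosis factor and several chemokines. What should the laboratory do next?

Let's start with the size of the signal. We have tenfold induction growing to several hundredfold, against time-matched controls and alongside a coherent inflammatory response. A low baseline can inflate the ratio, but housekeeping drift could hardly create it.

Could the surrogate have misled us? The capsule can alter uptake and recognition, so B. pseudomallei may give a different magnitude or timing. To spoil our choice, though, it would have to induce almost no cyclooxygenase-2. Both organisms carry lipopolysaccharide, lipoproteins and flagellin, and both invade macrophages, while cyclooxygenase-2 induction is a general response to such bacterial sensing. Even a tenfold weaker response would remain substantial. We are also only choosing a candidate, and the follow-up will test whether it transfers.

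Then we ask whether message becomes product. Prostaglandin output also needs enzyme and substrate, although activated macrophages usually supply both.

So we should take the cyclooxygenase-2 pathway forward. We confirm the transcript by targeted PCR, blot for the protein and measure supernatant PGE2, then do the same with B. pseudomallei under approved containment, preferably in primary macrophages. We expect induction there too. Selective inhibition with PGE2 add-back can then tell us whether the pathway affects bacterial clearance.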